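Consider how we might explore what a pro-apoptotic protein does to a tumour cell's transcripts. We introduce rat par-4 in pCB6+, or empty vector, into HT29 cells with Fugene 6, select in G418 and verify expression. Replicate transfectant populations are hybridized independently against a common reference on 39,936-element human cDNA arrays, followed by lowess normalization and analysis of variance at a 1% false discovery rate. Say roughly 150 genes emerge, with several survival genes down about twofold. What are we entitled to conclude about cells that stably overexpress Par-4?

If this gene list proved wrong despite satisfactory controls, one place to look would be the arrays. Nearly 40,000 elements offer many chances for false hits, but a 1% false discovery rate implies only about one or two among 150 if the statistical model is reasonable. Lowess addresses intensity-dependent dye bias, and probe-specific bias largely cancels when both groups are compared through the same reference. Cross-hybridization could misidentify individual genes, including through binding of the rat transcript to related probes, but it is an implausible source of most of the list or of several separate decreases.

The step that expression checks cannot see is selection. G418 could leave a few unusual founders, and a pro-apoptotic protein could favour cells able to tolerate it. Using replicate populations dilutes integration-site and clonal accidents, while the empty-vector cells share the transfection and drug exposure. Selection for tolerance could recur across replicates, but Par-4 often sensitizes cells to a further insult without killing them outright, and its expression has been verified. Escape from apoptosis would also more naturally favour higher survival-gene expression than lower. Some adaptation remains possible, but it would be part of the state of stable overexpressers, which is the subject of the question.

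The supported conclusion is that HT29 populations stably overexpressing rat Par-4 differ reproducibly from vector controls in roughly 150 transcripts, including approximately twofold reductions in several survival genes. That profile is consistent with a shift towards greater susceptibility to apoptosis. Whether Par-4 represses those genes directly, and whether the cells actually die more readily, are further questions that do not undermine the expression result.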